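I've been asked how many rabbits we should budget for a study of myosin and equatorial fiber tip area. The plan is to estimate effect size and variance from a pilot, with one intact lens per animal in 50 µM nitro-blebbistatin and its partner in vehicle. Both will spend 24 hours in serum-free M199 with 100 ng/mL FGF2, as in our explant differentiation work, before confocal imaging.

Before doing any arithmetic, I notice that the medium was designed for making cells into something else, whereas we want them to stay as they are. If a background ingredient drives the measured trait, a pilot describes tissue under that drive. Pairing won't remove the problem, and more animals will only measure it more precisely.

FGF2 tightens tip packing in mouse lenses, so I suspect our rabbit controls would have undersized tips. That could hide part of the drug's effect and have me ordering too many animals. An overdose of inhibitor could instead pass off damage as a large effect. I can't tell which error would win.

The mouse figures give me somewhere to start, though they are mostly qualitative and not established for rabbits. About 1 ng/mL keeps whole lenses near normal for a day, while even 5–25 ng/mL crowds tips and further suppresses protrusions, so I'll drop the explant dose. I'll first compare 0, 0.5, 1 and 5 ng/mL with freshly fixed rabbit lenses, zone by zone from the fulcrum. In the closest medium I'll titrate nitro-blebbistatin around and below 40 µM, which works in mice where 50 makes fibers abnormal. The pilot for the animal budget will use those two confirmed doses.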